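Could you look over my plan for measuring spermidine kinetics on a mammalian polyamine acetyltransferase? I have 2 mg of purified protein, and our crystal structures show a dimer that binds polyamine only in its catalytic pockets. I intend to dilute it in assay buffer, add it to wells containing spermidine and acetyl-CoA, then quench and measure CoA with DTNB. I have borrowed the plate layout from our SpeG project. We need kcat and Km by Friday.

A rate curve describes whatever state the enzyme occupies during the measurement, and that state can depend on what it was diluted in. This matters for SpeG, where polyamine also binds an allosteric site between subunits and appears to prime the enzyme. Starting with polyamine-free SpeG can greatly understate its efficiency, so it is diluted and pre-incubated with polyamine before acetyl-CoA is added.

Your protein binds polyamine only in its catalytic pockets. It has no such allosteric site to keep occupied, so go ahead with plain buffer and add the enzyme last.

First run a short time course at two enzyme concentrations. Choose conditions where product rises linearly, rate scales with enzyme, and no more than about 10% of either substrate is consumed. Then vary spermidine on both sides of the apparent Km at saturating acetyl-CoA. Leave out thiol reductants, which react with DTNB, and include enzyme-free blanks and thiol standards. Fit v = Vmax·S/(Km + S), where S is spermidine concentration, inspect the residuals, and divide Vmax by the active-site concentration to obtain kcat.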